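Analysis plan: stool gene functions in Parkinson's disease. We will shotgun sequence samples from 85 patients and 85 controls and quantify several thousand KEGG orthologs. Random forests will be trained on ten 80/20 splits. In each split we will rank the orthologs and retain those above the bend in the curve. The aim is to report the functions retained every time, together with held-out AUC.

Requiring an ortholog to clear the knee in all ten splits makes the ranking metric matter. With gut functional profiles, SHAP leaves fewer unanimous features than Gini importance, often none, while AUC looks much the same. We will therefore rank by Gini, averaged over 20 forests per split. Because laboratories' results on this differ, we will also compute SHAP from those forests and compare unanimous counts, both at each knee and at a matched list size. Gini will supply the reported list unless that comparison contradicts its advantage.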